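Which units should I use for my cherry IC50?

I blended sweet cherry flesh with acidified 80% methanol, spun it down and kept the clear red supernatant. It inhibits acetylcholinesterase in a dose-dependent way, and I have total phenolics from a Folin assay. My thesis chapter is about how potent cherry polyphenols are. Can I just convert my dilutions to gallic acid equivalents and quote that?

Best answer: That number describes the whole extract. Before assigning it to polyphenols, look for protein. Equally clear supernatants from apple flesh carry plenty of thaumatin-like protein, and that protein fraction inhibits both acetylcholinesterase and monoamine oxidase A. The evidence is limited to apple in vitro, so test your cherries directly.

1. Load extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE beside plain sample buffer, and stain with Coomassie. Apple's band sits near 33 kDa, but yours could differ.
2. If you see protein, fractionate on Superdex 75 in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl.
3. Collect well past one column volume, since phenolics cling to the resin. Release the last pool with 1 mL of 1 M NaOH and neutralise it immediately.
4. Verify that the phenolic pools lack the band, then repeat Folin on them.
5. Test crude extract, protein and phenolic pools against matching buffer blanks.

Quote gallic acid equivalents for the phenolic pools and protein units for the protein fraction, noting that it may still carry bound phenolics.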